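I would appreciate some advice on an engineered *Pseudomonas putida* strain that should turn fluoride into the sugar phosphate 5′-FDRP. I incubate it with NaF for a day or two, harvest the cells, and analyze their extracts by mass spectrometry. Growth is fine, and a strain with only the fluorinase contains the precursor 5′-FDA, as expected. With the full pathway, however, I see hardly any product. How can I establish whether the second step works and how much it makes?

Nearly blank extracts can arise when cells make a compound and steadily release it. The product builds up in the liquid, which is then poured away at harvest. That is the likely explanation here, because 5′-FDRP is mostly extracellular in fluoride-fed *P. putida*. Its phosphate group hinders diffusion across a sound bilayer, but fluoride can leave some cells permeable while the population grows normally.

The first step below matters most.

1. Analyze the spent medium, using standards that reach well below 1 µM. Take medium and cells just before fluoride addition, then roughly 2, 24, and 48 hours later.

2. Track 5′-FDA separately in both fractions. Finding the precursor in cells does not tell you where the product goes.

3. Save the wash, and add known amounts of standard to duplicate pellets before extraction. Washing, hot ethanol, and drying may all lose product, inflating the apparent proportion outside. Check recovery from the liquids too.

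4. Convert each reading to an amount by multiplying by fraction volume and dividing by recovery, then scale to a common culture volume. Add medium, wash, and pellet. Medium divided by this total is the extracellular share, and the total divided by dry weight is your production figure. If the pellet is too low to quantify, enter its quantification limit and report the share as "at least" the result.

5. After about a day, stain producers and nonproducers with propidium iodide following growth with NaF, equimolar NaCl, or no supplement. Correct for cell density. An increase confined to NaF in both strains points to fluoride damage.

6. Measure the extracellular share of a cytoplasmic marker. If it matches the product's share, suspect lysis. If the product's is far greater, export, small-molecule leakage, or degradation inside cells could be responsible.

Support for this pattern is narrow and establishes neither an exact ratio nor a mechanism, so rely on your own measured split.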